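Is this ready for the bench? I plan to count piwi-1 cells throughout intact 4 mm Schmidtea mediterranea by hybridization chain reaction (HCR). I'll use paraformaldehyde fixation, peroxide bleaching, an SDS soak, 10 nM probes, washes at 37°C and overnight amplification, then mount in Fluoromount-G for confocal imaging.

Best answer: Not yet. You're applying reagents outside a thick object and expecting them to act at its center. Sheltered targets often respond weakly simply because little reaches them. An effective antibiotic can look useless against bacteria in implanted tubing, probably because host tissue plugs the ends.

Your sheltered population is the deep stem cells. They will be dim, so you risk counting too few and placing too many of them near the surface.

SDS improves neither depth nor brightness here. Swap it for DEEP-Clear S1 solution, 30 minutes at 37°C after bleaching, which markedly improves both, plausibly by opening up the fixed tissue. Don't bother with proteinase K, which mostly aids penetration and contributes nothing on top of S1.

Separately, do your four 30-minute probe washes at about 23°C for roughly threefold more signal. They are less stringent, so include irradiated worms, which should lack piwi-1 cells. Your mountant is fine, provided nobody replaces it with Scale S4, which wipes out the fluorescence.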